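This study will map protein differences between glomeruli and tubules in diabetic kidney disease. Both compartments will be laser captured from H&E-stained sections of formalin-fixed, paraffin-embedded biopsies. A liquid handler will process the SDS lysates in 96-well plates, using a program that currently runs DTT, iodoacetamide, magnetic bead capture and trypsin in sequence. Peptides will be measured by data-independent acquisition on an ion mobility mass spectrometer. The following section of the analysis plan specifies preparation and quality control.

Reprogram the handler to complete SP3 protein clean-up before it dispenses DTT or iodoacetamide. With H&E material, the existing sequence risks losing up to 80% of the peptides, most likely owing to eosin. That loss happens in the well, so a different acquisition mode cannot prevent it. Cleaning first gives roughly the yield of unstained tissue.

Each lysate will receive 200 µg of beads and 2.5 volumes of acetonitrile, followed by 10 minutes of shaking, two washes in 70% ethanol and one in acetonitrile. The washed proteins, in 80 µL of 50 mM ammonium bicarbonate, will then undergo reduction with 10 mM DTT, alkylation with 20 mM iodoacetamide, digestion and peptide clean-up.

Because the supporting evidence covers only brain and data-dependent acquisition, a qualification plate will carry equal areas of stained and unstained kidney from several donors through both sequences. Acceptance will rest on fluorometric peptide yield, with stained divided by unstained approaching one. Identification depth at normalized loading will not count, since normalization conceals poor recovery.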